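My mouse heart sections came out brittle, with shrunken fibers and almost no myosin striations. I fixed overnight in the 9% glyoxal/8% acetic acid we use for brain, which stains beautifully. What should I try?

My best bet is that the brain mix is too harsh for myocardium, so try plain 3% glyoxal in PBS, with no acetic acid or ethanol. The strong acidic mix can shrink fibers, wipe out sarcomere staining and leave dense muscle brittle. Simply diluting it is a poor remedy, since even 0.8% acetic acid can weaken staining in heart, especially at the discs. Mix 3.75 mL of 40% glyoxal with 46.25 mL PBS, perfuse after flushing out the blood, and immerse overnight at 4°C. Record the pH of both mixes. It isn't clear whether acidity or acetate does the harm, so a pH-adjusted version would need its own test.

The next possibility is that the heart contracted as it fixed, which shortens fibers and crowds the striations together. Flush it with PBS containing 30 to 50 mM KCl to arrest it in diastole before it meets any fixative.

Processing can also make sections brittle. For cryosections, let the tissue sink in 15% then 30% sucrose, freeze in chilled isopentane, and cut at about −20°C, warming a few degrees if it shatters. For paraffin, shorten the time in absolute ethanol, xylene and hot wax, and soak the block face on wet ice before cutting.

For a quick clue, stain your existing sections for alpha-actinin. Regular Z lines about 2 µm apart with poor myosin staining point to damaged or masked myosin, while spacing around 1.5 µm or less suggests contraction. The brain mix may spoil this stain too. Then cut one arrested heart into 2 mm slices so that fixative reaches the middle, divide them between your current mix, plain glyoxal for 4 hours and overnight, and 4% PFA for 4 hours, and process everything together. If only the current mix fails, you have your answer. If all are brittle, look at the processing.

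Citrate retrieval may recover some signal from the existing blocks, but it won't reverse the shrinkage. If plain glyoxal still disappoints, use the short PFA fixation, or fresh-frozen sections fixed for 10 minutes in cold acetone, which suits many myosin antibodies. The heart doesn't need to share a fixative with the brain.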